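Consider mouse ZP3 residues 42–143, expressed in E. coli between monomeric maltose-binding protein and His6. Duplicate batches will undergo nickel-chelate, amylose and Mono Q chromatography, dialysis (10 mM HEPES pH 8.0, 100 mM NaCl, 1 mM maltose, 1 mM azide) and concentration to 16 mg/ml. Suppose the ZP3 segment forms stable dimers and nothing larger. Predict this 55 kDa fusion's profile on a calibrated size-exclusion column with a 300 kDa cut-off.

I start with the mass. The carrier is monomeric, so a stable dimer of the ZP3 segment brings together two 55 kDa chains, giving about 110 kDa. That is comfortably below the 300 kDa cut-off, so the protein should enter the pores of the column.

Could anything make it run much larger? I wonder about nickel leaching from the first column and bridging His6 tags, since linked dimers at 16 mg/ml could resemble polymers. That concentration is about 0.3 mM in chains, so moving much of the protein into larger species would take roughly tens to hundreds of micromolar nickel. But the protein is subsequently bound and washed on both amylose and Mono Q, then dialysed, and ultrafiltration does not concentrate free metal. A trace might travel with the tags, but enough to reshape the profile is unlikely. If an early shoulder appeared, its sensitivity to EDTA would test this.

I also consider shape, because the calibration reports hydrodynamic size. Two bulky carriers joined through small ZP3 domains may be more extended than a globular standard and elute somewhat early. Exclusion, however, would require the dimer to behave like a protein of nearly three times its mass, which is implausible for folded domains on short linkers.

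I therefore predict one dominant, roughly symmetrical peak within the included volume, at an apparent mass of about 110 kDa or modestly higher. It should elute after the void and before the position of a 55 kDa monomer, with little or no material at either of those positions.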